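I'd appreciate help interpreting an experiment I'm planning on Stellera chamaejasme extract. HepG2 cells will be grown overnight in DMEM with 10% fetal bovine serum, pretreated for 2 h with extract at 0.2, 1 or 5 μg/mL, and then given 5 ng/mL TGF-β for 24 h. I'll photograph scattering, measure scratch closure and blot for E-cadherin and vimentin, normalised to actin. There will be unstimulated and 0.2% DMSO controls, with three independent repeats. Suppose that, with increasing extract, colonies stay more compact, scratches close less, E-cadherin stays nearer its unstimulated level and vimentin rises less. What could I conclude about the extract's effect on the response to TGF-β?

Let's follow the response from the dish to the numbers. We add extract to serum-containing medium, where some constituents may bind protein, so our doses are nominal. That affects apparent potency but would not create a dose-dependent effect. We then add TGF-β, and the cells can change phenotype, divide, or die and detach.

Could the last two routes imitate inhibition? Scratch closure combines movement with division, so slower growth could contribute. HepG2 cells double roughly every one to two days, and TGF-β itself tends to restrain them, which limits how much further growth arrest could explain over 24 hours. Still, we should not treat closure as a pure migration rate. Substantial killing could also reduce scattering, but we would expect rounded cells, debris and thinning colonies in our photographs, whereas we are supposing that colonies stay compact.

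Next we wash and lyse, leaving detached cells behind, and divide each band by actin. Simply having fewer cells largely cancels out. A general decline in protein synthesis could blunt vimentin induction, but it would not readily preserve E-cadherin. To produce both changes through cell loss, the extract would have to remove a large share of the responding cells selectively. That is possible, but unlikely if the cultures remain intact. A parallel viable cell count, including extract alone, would size any such contribution.

We can therefore conclude that the extract dose-dependently attenuates the TGF-β-induced epithelial-to-mesenchymal-like response in HepG2 cells over 0.2 to 5 μg/mL, relative to TGF-β with vehicle. The opposing marker changes and preserved morphology carry that conclusion, with reduced scratch closure supporting it. We have not yet identified where the extract acts, so a claim of direct receptor or Smad inhibition would need further experiments.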